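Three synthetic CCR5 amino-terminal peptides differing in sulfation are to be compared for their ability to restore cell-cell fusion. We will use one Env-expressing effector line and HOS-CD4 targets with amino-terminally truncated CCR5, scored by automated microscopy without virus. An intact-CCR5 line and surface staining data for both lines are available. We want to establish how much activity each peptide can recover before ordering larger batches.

The primary analysis will use only wells exposed to peptide throughout a fusion-arrested preincubation. Bound peptide appears necessary for the hours-long engagement of truncated CCR5. Either late dosing or immediate culture at 37°C could therefore make a useful peptide look severalfold weaker.

We will first locate the highest temperature preventing fusion with the peptides present, anticipating 27°C. Intact CCR5 gets its own, near 18°C, which is too cold for efficient engagement of the truncated form. Each peptide enters at 200 μM upon mixing and remains through two hours of arrest and two hours at 37°C.

The fusion index is F = fused/(fused + effector-contacting unfused targets). Recovery equals 100 × [F(truncated, peptide) − F(truncated, vehicle)]/F(intact), and will be reported with staining levels as capacity under favorable conditions.

Runs qualify only if saturating gp41 inhibitor, added immediately before warming, essentially eliminates dye mixing. Since this schedule is not broadly validated, secondary analyses will cover final-half-hour dosing, no preincubation, and a duration series to locate the plateau.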